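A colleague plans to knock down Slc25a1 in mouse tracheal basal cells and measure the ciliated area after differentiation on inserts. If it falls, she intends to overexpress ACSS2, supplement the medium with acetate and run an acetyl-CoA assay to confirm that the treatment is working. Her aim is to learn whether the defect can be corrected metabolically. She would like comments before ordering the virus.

I would change both the rescue and the evidence for it. In primary human airway basal cells lacking sufficient SLC25A1, ACSS2 plus acetate makes ciliated differentiation worse still. ACSS2 nevertheless lifts total acetyl-CoA in basal cells, so her assay could look encouraging while the cilia decline. Whether mouse cells respond this way is unsettled, but the best starting point is the treatment that partly corrects the human cultures, which is SLC13A5 with citrate.

I suggest the following revision.

1. Prepare scramble and knockdown cells from the same tracheal isolates, and confirm the knockdown.
2. Measure Slc13a5 expression. Human basal cells have almost none of this citrate importer, and she should find out where her cells stand.
3. Introduce SLC13A5 or empty vector at the same viral dose, and culture each with and without citrate.
4. Check that the transporter and supplement together raise citrate within the cells.
5. Score ciliated area and Foxj1 mRNA once the controls have differentiated. About three weeks is the human timing. The pattern to look for is some recovery with both components and none with the transporter only.
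6. Add back wild-type carrier beside a transport-dead version, R282H in the human protein, at similar abundance. If only the wild type works, the defect depends on transport.

She can keep acetate as a secondary question, provided that ACSS2 and empty vector each go into both scramble and knockdown cells, with equal virus and acetate. Should ACSS2 hurt the scramble cells too, she should reduce its dose and infer nothing about separate acetyl-CoA pools. If it restores cilia, it is a fair tool for her system. If it fails, an acetyl-CoA mechanism remains possible.

My recommendation is to order SLC13A5 first and let the ciliated area determine success.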